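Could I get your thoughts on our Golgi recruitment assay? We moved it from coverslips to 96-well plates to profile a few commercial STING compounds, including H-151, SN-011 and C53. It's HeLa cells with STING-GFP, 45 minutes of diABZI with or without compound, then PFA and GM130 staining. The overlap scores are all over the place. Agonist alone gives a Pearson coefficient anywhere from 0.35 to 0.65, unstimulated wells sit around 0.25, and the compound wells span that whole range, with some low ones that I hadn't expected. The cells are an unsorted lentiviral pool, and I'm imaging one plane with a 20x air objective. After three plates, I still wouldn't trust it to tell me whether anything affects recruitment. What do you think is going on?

My best bet is variable STING-GFP expression plus a focus-sensitive readout. High expressers retain ER signal, and single-plane Pearson at 20x shifts with focus and cell shape.

Reanalyse your existing images, gating on low to moderate GFP and scoring each cell's background-subtracted intensity inside the GM130 mask over the surrounding cytoplasm. If gating tightens the controls, sort the pool. If scores track GM130 sharpness, use short stacks, ideally at 40x. If they track plate position, skip edge wells and match dosing and fixation order. Otherwise, titrate diABZI to plateau and try 60 minutes.

Some low wells may be real. SN-011 should reduce recruitment, whereas H-151 should largely spare it. C53 is itself an agonist and, added before or with diABZI, can trap STING in puncta short of the Golgi. That may not hold in every cell line, so test it alone too, and confirm reproducible lows by confocal on coverslips, looking for puncta away from GM130.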